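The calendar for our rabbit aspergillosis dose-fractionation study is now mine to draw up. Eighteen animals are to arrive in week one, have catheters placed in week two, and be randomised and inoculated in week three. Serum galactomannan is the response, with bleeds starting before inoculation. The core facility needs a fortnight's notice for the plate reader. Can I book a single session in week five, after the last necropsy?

One session would put a measurement that decides eligibility after all the steps I can't undo. When some subjects may be off the scale from the outset, learning which ones is most useful while I can still swap them.

Here that means uninfected rabbits with persistently high galactomannan, an unexplained but real occurrence. They would resemble nonresponders, and whichever dosing interval happened to receive most of them would look unfairly poor. In week five I could only discard their response data.

I'll therefore book three sessions and a provisional confirmation slot. The first falls in week one, before surgery, with a prespecified cutoff starting from 0.5. Positives get a fresh bleed, and persistent ones are replaced, so I need slack for another delivery. If a third failed, finding eighteen would take about 27 rabbits, but that fraction is uncertain and I'll see our first results before ordering. The second session falls within a day before inoculation, with randomisation waiting on it. Only the post-inoculation samples belong in week five.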